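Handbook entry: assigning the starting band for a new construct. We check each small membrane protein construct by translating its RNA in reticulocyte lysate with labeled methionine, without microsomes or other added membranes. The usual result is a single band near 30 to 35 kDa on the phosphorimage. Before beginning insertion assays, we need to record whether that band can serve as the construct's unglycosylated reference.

This band comes from ribosomes making the chain in a cytosolic extract. N-glycans are added at the ER membrane, which these reactions lack.

Bands from once-glycosylated proteins are harder to assign. Endo H leaves a 0.2 kDa GlcNAc that can visibly retard a protein of this size, so adjacent Endo H and PNGase F digests are used to see whether a gel distinguishes that remnant from none. Here no glycan was ever attached, and the routine assignment is enough.

1. Run a reaction without RNA alongside the product, because this reveals background labeling from the lysate.
2. Solubilize in SDS sample buffer without boiling if the protein aggregates, since aggregates remain near the well.
3. Compare the band with markers and the predicted mass. Allow some discrepancy, because membrane proteins often bind SDS unusually.
4. Record the RNA-dependent band as the unglycosylated reference. Glycosidase calibration is unnecessary because there is no residual sugar to detect.
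5. Include this sample on later insertion gels, so that glycan addition is judged within the same run.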